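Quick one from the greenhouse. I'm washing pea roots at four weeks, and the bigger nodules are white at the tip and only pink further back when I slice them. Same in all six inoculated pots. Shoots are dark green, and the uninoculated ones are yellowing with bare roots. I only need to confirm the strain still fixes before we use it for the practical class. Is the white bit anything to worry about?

No, that's how a healthy pea nodule looks. Pea nodules keep growing from the tip, so the white part is the meristem and newly infected cells, while the pink part behind contains leghaemoglobin and does the fixing. Older ones may also turn green at the base, which is normal ageing.

Pink nodules and dark green shoots in all six pots, beside yellowing controls with bare roots, are all the confirmation you need, so go ahead and use the strain. Photograph a sliced nodule and the two sets of plants while you have them out, as they'd make a good class handout.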